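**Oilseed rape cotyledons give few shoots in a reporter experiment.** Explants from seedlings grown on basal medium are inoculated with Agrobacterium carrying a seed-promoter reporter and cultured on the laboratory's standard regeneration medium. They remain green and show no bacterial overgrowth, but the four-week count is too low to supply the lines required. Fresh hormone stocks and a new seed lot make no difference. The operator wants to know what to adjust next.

Plate uninoculated controls, because infection itself can suppress shoot formation. If they regenerate well, test several higher NAA concentrations on inoculated cotyledons without changing cytokinin. A recipe developed on uninfected tissue may now be short of auxin.

Also try germinating donors on 50 µM tenoxicam. Chinese cabbage benefits from this early exposure but gains nothing from dosing at co-cultivation or shoot induction. Responses among brassicas are inconsistent, so test all three stages separately against solvent alone, and adopt only a treatment that increases shoots per infected explant.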